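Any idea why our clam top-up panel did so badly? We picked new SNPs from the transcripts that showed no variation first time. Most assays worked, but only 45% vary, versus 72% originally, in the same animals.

Most likely you selected for poor targets by returning to transcripts that had already come up monomorphic. The same erroneous reads or rare haplotype behind the first SNP call often support others on that contig, so 45% is not surprising. With the same animals and mostly working assays, DNA quality is unlikely to be the problem.

- False SNPs are the likeliest cause, especially as these were second-choice candidates. Look for low depth or variants near read ends, and next time require at least three good reads per allele, ideally in several individuals.
- Collapsed paralogues create apparent SNPs that vanish when an assay amplifies one copy. Avoid contigs with unusually high depth or multiple genome hits.
- Some SNPs may be real but absent from your animals, particularly if discovery used another population or these are a few families. Choose variants seen in your own stock.
- Allele dropout, common in clams, can hide real variation. Move primers away from neighbouring polymorphisms.

Check the cluster plots first for merged clusters or every animal being called heterozygous. Then Sanger sequence about ten monomorphic targets in eight animals, or the parents, using primers outside the assay sites. Finding the SNP implicates the assay, while its absence points to discovery.

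For genes you still need, switch to short amplicon sequencing within exons, which scores whatever variation is present. If you only need more markers, use fresh transcripts and those whose first assay failed outright. Failure tends to be local, such as an intron or variant under a primer, so a SNP clear of that site can do about as well as one on a fresh transcript. Dense polymorphism in clams may make repeat failures more likely, so pilot a few first.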